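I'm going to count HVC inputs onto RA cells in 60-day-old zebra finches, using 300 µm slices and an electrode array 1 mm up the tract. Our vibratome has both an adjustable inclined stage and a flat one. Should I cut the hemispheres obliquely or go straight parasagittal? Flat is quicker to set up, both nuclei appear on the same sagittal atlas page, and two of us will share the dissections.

An atlas page can contain both ends of a connection without containing its middle. What survives in a slice depends on the direction the fibers take, and there is little room for error. A straight fiber running 26° off the plane passes through an entire 300 µm slice in about 600 µm, well short of your stimulation distance. HVC axons lost that way would reduce the maximal current while the remainder gave normal single-fiber responses, so you would undercount with no obvious warning.

I'd use the incline. Straight parasagittal slices do respond, but reportedly keep fewer HVC inputs, probably because more axons are severed. Set the slope to about 26°, and glue each hemisphere by its cut medial face, dorsal side downhill. Those settings come from limited practical experience, and you couldn't deduce them from the atlas page.

For your first few birds, put one hemisphere on each stage and compare maximal evoked currents, confirming that a tripled stimulus recruits nothing further. If the tilt saves axons, maxima should be higher and single-fiber currents about the same. If they aren't, check which edge is downhill and try adjacent angles, then both stick to the best setting.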